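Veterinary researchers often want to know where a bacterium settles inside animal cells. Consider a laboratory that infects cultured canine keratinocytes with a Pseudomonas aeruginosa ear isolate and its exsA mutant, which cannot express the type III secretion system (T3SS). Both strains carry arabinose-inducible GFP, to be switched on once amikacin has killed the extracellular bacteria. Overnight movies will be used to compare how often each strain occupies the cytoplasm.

These strains need different labels. Inducing GFP with arabinose can reduce secretion and cytoplasmic spread in the parent, while the mutant stays in vacuoles regardless, so the two look misleadingly alike. Replace the parent's plasmid with a T3SS-promoter GFP reporter and give it no inducer. Reserve inducible GFP and 1% L-arabinose for the mutant, which cannot activate that reporter. Describe the parent's results as applying to T3SS-expressing bacteria, because the reporter misses T3SS-off bacteria in vacuoles. The evidence covers one strain background and construct, so first compare spread in your isolate under both labels.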